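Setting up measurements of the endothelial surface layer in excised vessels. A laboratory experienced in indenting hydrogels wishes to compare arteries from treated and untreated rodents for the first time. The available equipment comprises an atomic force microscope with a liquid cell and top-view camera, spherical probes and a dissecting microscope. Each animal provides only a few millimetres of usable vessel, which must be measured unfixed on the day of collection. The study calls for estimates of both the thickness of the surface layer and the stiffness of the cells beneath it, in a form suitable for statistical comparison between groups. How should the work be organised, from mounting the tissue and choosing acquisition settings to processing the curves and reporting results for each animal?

Plan to separate covered from bare sites, because the layer is patchy and bare cells return spurious short lengths and high moduli. Pooling makes lost coverage look like thinning and stiffening.

Treat the animal as the experimental unit, and pilot on spare vessels, confirming that hyaluronidase reduces coverage. Six to eight animals per group is a reasonable start, adjusted for pilot variance. Alternate groups and blind the operator.

Open each vessel lengthwise and secure it lumen up on Cell-Tak, or pin it to silicone if it curls. Keep it submerged in HEPES-buffered saline with calcium and 1% albumin, at a fixed temperature, and finish within about three hours.

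Use a 5 µm sphere on a calibrated 0.01 to 0.06 N/m lever, starting with a 0.5 nN trigger (1 to 2 nN if needed), 2 µm/s approach and 5 µm ramp. Collect 8 by 8 grids at five random flat sites away from edges, withdrawing well between sites. Afterwards, confirm cells remain by CD31 staining.

Unlike hydrogels, these samples need a two-part fit. Fit the high-force approach region with Hertz, then the brush model for length. Classify curves with a two-component Gaussian mixture on log modulus and log length, checking that clusters are distinct and map as patches. The long, soft cluster is covered, so keep both values, checking for a plateau because the wall contributes at depth. For the rest, discard length and fit Hertz near contact. If fitting proves unstable, compare indentation at a fixed low force. Either thickness measure is apparent, and "bare" means no detectable brush.

Set rejection criteria beforehand, keeping curves without plateaus, which may be bare sites. Report each animal's covered fraction, geometric mean covered-site thickness and modulus per class, interquartile ranges and rejected fraction. Compare groups using those summaries or a mixed model with sites nested within animals.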